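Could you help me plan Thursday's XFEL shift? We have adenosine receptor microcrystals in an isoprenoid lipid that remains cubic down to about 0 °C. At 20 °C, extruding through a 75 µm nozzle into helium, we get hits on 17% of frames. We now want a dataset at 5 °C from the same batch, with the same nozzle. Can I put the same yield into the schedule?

Your lipid stays cubic at 5 °C, so cooling can stiffen it without crystallizing it. It may then extrude wider and form lumps under the pulses instead of breaking off. That longer beam path can roughly double your hit rate with the same nozzle. More hits will contain several crystals, so expect a smaller fraction to index, but more indexed frames overall.

The evidence is thin, so film the stream at both temperatures with the beam on, and set your schedule from indexed frames per collected frame in a short cold run.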